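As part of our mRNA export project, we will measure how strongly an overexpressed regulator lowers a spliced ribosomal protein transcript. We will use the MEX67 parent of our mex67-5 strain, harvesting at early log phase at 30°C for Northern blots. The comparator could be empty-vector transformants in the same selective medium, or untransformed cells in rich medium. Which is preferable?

This resembles designs in which the control is so strongly treated that little remains for the test to change. That requires something to lower the readout in the control itself. Under an export block, the nuclear exosome can degrade trapped mRNA and so mask repression, although reports conflict and anyone imposing a block should check their own target.

Your cells, however, have wild-type Mex67. Export continues, so no transcripts are trapped, and there is no reason to delete the exosome nuclease Rrp6.

Choose empty vector, which matches the medium and plasmid burden. Grow both sets of transformants together, harvest at equal density, and normalise the spliced band to SCR1. Report repression as one minus the ratio of the regulator's value to the empty-vector value.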